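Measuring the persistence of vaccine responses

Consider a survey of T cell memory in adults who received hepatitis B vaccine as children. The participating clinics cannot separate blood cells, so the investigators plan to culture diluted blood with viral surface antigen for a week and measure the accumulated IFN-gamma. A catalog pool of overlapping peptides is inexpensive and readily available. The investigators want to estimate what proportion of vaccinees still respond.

The convenient reagent could make lasting memory look lost. A week-long assay relies on continued stimulation of dividing cells, whereas short peptides are probably destroyed early by blood proteases. A pool that works overnight may therefore produce little or no signal here.

The survey should use recombinant surface antigen. Mix equal volumes of 10 µg/mL protein and blood diluted 1:5 in RPMI with glutamine, giving 5 µg/mL in 1:10 blood. Aim for endotoxin below about 0.1 EU/mL, calculated as EU/mg × µg/mL ÷ 1,000. Include medium, mitogen, a known protein antigen, and a similarly produced irrelevant protein. Harvest after seven days at 37°C in 5% CO₂, and subtract each person's background.

Peptides remain suitable for overnight assays, although these favor circulating effector cells. Adding extra peptide to the long culture is an untested remedy.

This advice rests on preliminary evidence, and experience differs across laboratories. Pilot both formats at both durations in recent vaccinees and unexposed, unvaccinated volunteers. Peptide responses confined to the overnight assay suggest a format problem, while the unexposed group sets the positivity threshold.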